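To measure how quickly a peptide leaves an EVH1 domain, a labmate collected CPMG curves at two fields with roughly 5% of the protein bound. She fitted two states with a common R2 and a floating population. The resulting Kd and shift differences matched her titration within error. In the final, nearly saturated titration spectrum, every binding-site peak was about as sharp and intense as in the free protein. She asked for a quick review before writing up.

Look first at the binding-site peaks near saturation, because they show whether a common R2 is reasonable. Hers are all sharp and strong, so she can keep her analysis.

Trouble arises when a complex exchanges among bound conformations and so relaxes much faster than the free protein. Peaks then stay weak at the end of the titration, and a common-R2 fit returns too small a population and too large a Kd, even with accurate shift differences. That would call for fixing the population from the titration and freeing the bound R2. Her spectrum shows no such broadening. Her two Kd estimates also agree, which is meaningful because the population was allowed to float.

She should take the fitted bound population, pB, and exchange rate, kex, and calculate koff = (1 − pB)kex and kon = koff/Kd. The error bars should include uncertainty in the protein and peptide concentrations. One sentence noting the sharp bound peaks and matching affinities is enough to justify the model.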